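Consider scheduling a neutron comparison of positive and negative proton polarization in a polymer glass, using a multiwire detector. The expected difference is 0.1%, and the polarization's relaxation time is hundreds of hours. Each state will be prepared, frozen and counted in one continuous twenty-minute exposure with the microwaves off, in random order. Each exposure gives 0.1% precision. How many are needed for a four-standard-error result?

Loss of polarization during counting is the natural concern, but twenty minutes is negligible beside the relaxation time.

Repeatedly alternating two states to find a small difference does invite another problem, since an instrumental error that keeps pace with the alternation never averages out. In cyclic framing, a wire detector's response can vary with frame position, probably through the readout, and so counterfeit a low-Q polarization signal.

That requires each state to occupy particular frames of a repeating sequence. Here there is no such sequence. Both states are recorded by the same single-exposure procedure, in an order that follows no rhythm.

Ordinary statistics therefore apply. With n exposures per state, the difference has a standard error of 0.1% × √(2/n). Setting this to 0.025% gives 32 exposures of each state, normalized to the monitor and averaged as usual.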